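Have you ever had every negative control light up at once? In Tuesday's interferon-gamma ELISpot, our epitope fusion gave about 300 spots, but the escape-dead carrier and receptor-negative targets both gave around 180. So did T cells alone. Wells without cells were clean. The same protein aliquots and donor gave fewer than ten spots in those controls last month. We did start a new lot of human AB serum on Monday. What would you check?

The new serum is my first suspect. T cells alone give the full background, so your proteins and targets aren't needed for it, and clean cell-free wells argue against the detection reagents.

Run T cells alone in old serum, new serum and serum-free medium, each with a peptide positive control. Split them at thawing, because activation during the rest can carry over. If only the new lot lights up, replace it, and batch-test before reserving another.

If all three are high, the cells are probably still activated from expansion or stressed by thawing. Check viability and rest expanded cells without IL-2 for 24 to 48 hours, or try another vial.

Repeat Tuesday's experiment, as 180 spots is too much background to subtract confidently.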